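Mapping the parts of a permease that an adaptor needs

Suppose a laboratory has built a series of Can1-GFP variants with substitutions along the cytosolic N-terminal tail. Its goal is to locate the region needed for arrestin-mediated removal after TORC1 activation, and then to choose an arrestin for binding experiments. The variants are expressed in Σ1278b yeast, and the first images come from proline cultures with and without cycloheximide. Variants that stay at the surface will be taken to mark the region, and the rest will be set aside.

Build the map from cells grown on ammonium without Can1 substrates, after establishing which adaptor acts there. A variant reveals an adaptor's target region only if internalisation depends on that adaptor. With proline and cycloheximide, Can1 leaves the surface even when Art1, Bul1 and Bul2 are all missing, so a variant that no longer responds to Bul1/2 could look normal and be discarded.

Prepare minimal medium buffered to pH 6.1, supplying nitrogen only as 10 mM ammonium sulfate. Cycloheximide can raise TORC1 activity further from this baseline. Correct auxotrophies genetically and exclude arginine, lysine and histidine. Arginine, and possibly the two weaker substrates, exposes the Art1 site and could direct the map towards the wrong pathway.

Begin with unaltered Can1-GFP in wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient hosts. Induce it with galactose, allow an hour in 3% glucose for surface delivery, and treat for three hours with 50 µg/mL cycloheximide. Using concentric ellipses on either side of the plasma membrane, calculate R = mean membrane intensity / mean internal intensity. Endocytosis makes R smaller than in untreated cells. Expect this to require Bul1/2, with little contribution from Art1.

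Support the assignment with a 30-minute immunoblot, where faint ubiquitin conjugates above Can1 should require the same adaptors. Verify a rapamycin-sensitive Npr1 shift, and test Art1 function separately with 5 mM arginine. Then score the variants under the same conditions. Those that reach the surface but resist removal become candidates for binding tests, although they may instead lack a ubiquitin acceptor site.

Where proline is unavoidable, trigger endocytosis with ammonium in ypt6Δ hosts, since Can1 otherwise largely recycles. The cycloheximide bypass on proline is poorly understood and supported by few data, so check it in the triple mutant. Even on ammonium, vacuolar delivery may partly reflect inhibited recycling. Pilot both nitrogen sources before extending the approach to other permeases or backgrounds.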